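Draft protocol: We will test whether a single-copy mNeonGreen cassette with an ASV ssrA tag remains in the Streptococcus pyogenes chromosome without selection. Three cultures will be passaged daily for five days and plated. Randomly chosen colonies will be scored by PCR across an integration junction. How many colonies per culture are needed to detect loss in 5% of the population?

Comments: A short-lived reporter raises the possibility of false negatives, because quick removal can hold its signal below detection. Indeed, for unknown reasons ASV leaves this reporter almost invisible by widefield in S. pyogenes. For imaging shutdown one would choose LDD, which stays visible and halves in about three hours.

Dimness can only distort a count that depends on light, though. These colonies are picked at random and scored by their DNA, so the tag can stay and ordinary sampling applies.

1. Pick 60 colonies per culture, giving about a 95% chance of including at least one loss at that frequency.
2. Run the junction PCR with the usual positive, parental and amplification controls.
3. Report each culture's retained fraction with a binomial confidence interval.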